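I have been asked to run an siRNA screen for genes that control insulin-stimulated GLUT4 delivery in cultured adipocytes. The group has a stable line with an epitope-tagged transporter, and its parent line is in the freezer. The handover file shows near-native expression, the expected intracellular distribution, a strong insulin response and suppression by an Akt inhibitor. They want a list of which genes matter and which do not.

None of those checks tells me whether the tagged protein responds to gene depletion, so I could collect many false negatives. I would rather screen endogenous GLUT4. If I need the tag, I will first knock down about ten known regulators in both lines, express surface signals relative to non-targeting controls, and regress tagged against parental GLUT4 responses. I want a slope near one and scatter within replicate noise. Endogenous transferrin receptor, analysed likewise, will help separate reporter failure from poor transfection. Important negatives get retested in parental cells.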